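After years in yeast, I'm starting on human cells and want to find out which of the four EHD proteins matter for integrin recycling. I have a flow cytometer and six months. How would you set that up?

I'd make pooled CRISPR knockouts in HeLa, which avoids slow, variable clones.

1. Before ordering guides, check all four EHDs by RT-PCR and blot beside a positive-control line. Your cells may express them all, but stocks vary, and a silent gene would look dispensable.
2. Spend two months establishing the assay and electroporating Cas9 ribonucleoproteins, using two separate guides per gene and a non-targeting control. Blot all four again, checking antibody specificity and whether losing one raises or lowers another.
3. Label surface beta1 integrin on ice with a non-blocking Alexa 488 antibody, such as K20. Internalise for 30 minutes at 37 °C, then quench the surface with anti-Alexa 488.
4. Chase for 0, 10, 20 and 40 minutes, quench again and measure fluorescence loss by flow. Run three independent experiments, measuring surface levels and uptake too, with primaquine as a recycling inhibitor control.
5. Use the remaining months for rescues and double knockouts, starting with EHD1 and EHD3, the closest pair, if both are expressed.

If knockouts grow poorly or adapt, use 72-hour siRNA knockdowns.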